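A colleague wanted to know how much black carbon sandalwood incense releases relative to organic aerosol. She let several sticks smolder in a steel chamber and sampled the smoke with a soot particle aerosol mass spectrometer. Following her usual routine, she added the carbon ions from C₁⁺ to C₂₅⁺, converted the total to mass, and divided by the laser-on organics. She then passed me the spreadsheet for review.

Carbon clusters appear when the laser vaporizes soot, but probably also when it chars organics from smoldering fuel. Her total could therefore be about ten times too high, with C₅⁺ contributing the most excess. I would recalculate black carbon as (C₁ + C₂ + C₃ + C₄)/(RIE × CE), using nitrate-equivalent signals, a relative ionization efficiency (RIE) for those four ions, and the collection efficiency (CE). Her laser-on denominator can stay. Support for this cutoff is limited and comes from other fuels, so she should check her ratio against thermal-optical filter analysis.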